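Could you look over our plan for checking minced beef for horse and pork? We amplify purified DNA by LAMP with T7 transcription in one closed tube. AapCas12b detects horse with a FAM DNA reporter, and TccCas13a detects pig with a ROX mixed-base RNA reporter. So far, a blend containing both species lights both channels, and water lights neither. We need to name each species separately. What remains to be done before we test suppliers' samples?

First run abundant horse DNA alone in the complete mixture and compare ROX with a no-target tube. Activated AapCas12b can cut mixed-base RNA reporters, so horse could also read as pork. Your blend would hide this, and water never activates the enzyme. Laboratories differ on whether it happens, so keep your design if ROX stays at baseline.

If ROX rises, repeat without Cas13a. A signal that persists and requires activated Cas12b calls for a different reporter. Keep horse on AapCas12b with poly(T) DNA, and move pig to HheCas13a with poly(U), which AapCas12b spares. HheCas13a does not always give usable one-pot signal, so screen primers and guides before committing. TccCas13a could then serve only as an internal control, with horse DNA itself counting as evidence of a valid sample.

Start at 56 °C for one hour with 80 nM of each enzyme–guide complex, 4 µM DNA reporter and 1 µM poly(U). Test neither species, each alone and both. Abundant horse must leave the pig channel at baseline. Validate traces of pork in excess horse separately.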